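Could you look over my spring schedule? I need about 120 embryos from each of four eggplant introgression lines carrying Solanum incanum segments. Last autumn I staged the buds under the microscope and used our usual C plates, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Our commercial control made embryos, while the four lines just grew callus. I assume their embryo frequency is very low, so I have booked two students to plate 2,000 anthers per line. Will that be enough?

Hold off on the big plating. Abundant callus without embryos suggests that C medium is steering these lines into the wrong kind of growth, and numbers are unlikely to overcome that. Such genotypes can form embryos directly on a low-sugar, auxin-free medium.

1. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Give each line three replicates of 15 anthers on this and on C. The recipe has only been established in one family and laboratory, so this pilot matters.
2. Recheck which anther length holds the most vacuolate microspores in each line, looking first around 5.5–6 mm.
3. Take buds from young plants, hold them for 24 hours at 4 °C, surface-sterilise them, and plate the anthers concave side down.
4. Apply eight dark days at 35 °C, followed by 25 °C under diffuse light for 16 hours a day.
5. Once induction is over, transfer every 15 days to R medium (4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar).
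6. Tally embryos and callus separately. Watch for globular structures in week one, and section some to verify them. Ignore filament callus, which is somatic.
7. Shift cotyledonary embryos, which can appear within a month, to the step 1 medium minus zeatin riboside.
8. Divide 120 by each line's yield of normal embryos per plated anther, omitting albino and malformed ones. A yield of 0.4 would mean 300 anthers. Expect a little under half of those embryos to become established plants.
9. Measure ploidy by flow cytometry, expecting mostly haploids. Because spontaneous doubling is common, also type markers heterozygous in the donor. Doubled haploids should show under about 5% heterozygosity.

Leave your commercial control on C, since it already performs there.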